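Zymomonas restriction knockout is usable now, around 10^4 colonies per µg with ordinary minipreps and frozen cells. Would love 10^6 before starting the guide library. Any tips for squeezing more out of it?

I'd try unmethylated plasmid and fresh, concentrated cells first. Zymomonas has several restriction systems, including a methylation-dependent one, so your knockout may have left a barrier standing.

1. Compare your usual miniprep with plasmid from dam/dcm-deficient E. coli and plasmid reisolated from your Zymomonas strain. A big gain with the former means you should switch donor. A gain only with the latter suggests remaining restriction-modification, for which Type I restriction inhibitor in the pulse is worth trying.
2. Harvest at an OD600 of about 0.3 to 0.5, wash three times in ice-cold 10% glycerol, concentrate at least a hundredfold and pulse the same day.
3. Test 14, 16 and 18 kV/cm at 25 µF and 200 Ω, using well-desalted DNA.
4. Add warm rich medium immediately and compare three and five hours of static recovery at 30 °C. Prefer the shorter if they're close, since cell division inflates counts without adding diversity.
5. Titrate from 50 ng to 1 µg, and judge by total colonies per cuvette.

You may not need 10^6. Aim for at least 100 independent transformants per guide, so at 10^5 per µg, 10,000 guides take about ten 1 µg pulses, provided yield holds at that dose. Build the library in high-efficiency E. coli first, and check guide representation after any donor passage. If efficiency stalls, conjugation with a mobilizable vector is a good fallback.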